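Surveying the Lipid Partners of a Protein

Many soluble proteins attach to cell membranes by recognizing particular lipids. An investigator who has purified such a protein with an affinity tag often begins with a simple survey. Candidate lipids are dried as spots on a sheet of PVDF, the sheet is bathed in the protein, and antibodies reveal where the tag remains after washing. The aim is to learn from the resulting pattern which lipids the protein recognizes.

The key to the procedure is to deliver test protein and blocker in one solution. Blocking first, as for a western blot, can produce faint or falsely negative spots. Head groups project less than about 1.5 nm, and bulky blocking proteins are thought to hide them when given a head start.

1. Apply 0.5–1 µL of each lipid in 65:35:8 chloroform:methanol:water, using tenfold dilutions from 10 to 0.01 mg/mL. Dry for 30–60 minutes.
2. Freshly dissolve 3% BSA in PBS with 0.1% Tween 20 (PBST), and add the protein to 1–5 µg/mL.
3. Immerse the dry, unblocked sheet and rock it for 1.5 hours at room temperature.
4. Wash four times for 10 minutes in PBST.
5. Apply primary and then HRP-conjugated secondary antibody for an hour each in blocking buffer, washing after each, and detect by chemiluminescence.

Include solvent, nonbinding-lipid, tag and positive controls, and confirm new partners independently. This practice rests on limited, mostly qualitative evidence. With nitrocellulose, Tris buffers or commercial strips, try both orders in parallel.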